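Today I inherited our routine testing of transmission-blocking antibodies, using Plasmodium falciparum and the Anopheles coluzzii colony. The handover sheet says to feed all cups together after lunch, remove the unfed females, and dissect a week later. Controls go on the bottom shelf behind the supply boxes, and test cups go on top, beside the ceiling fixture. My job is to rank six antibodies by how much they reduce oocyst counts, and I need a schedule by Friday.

Before scheduling anything, I should think about those shelves. The controls sit in shade while the test cups are brightly lit. Mosquitoes kept dark around the meal tend to become infected more often and more heavily, so all six antibodies could look better than they are. My first thought was that a shared feeding time and full abdomens would take care of it, but the effect occurs even with similar meals at the same hour.

So I will spread controls and antibodies across both shelves and enclose them identically: three hours dark before the feed, foil throughout it, and about 18 hours in opaque tubs before normal 12:12 lighting resumes. I need temperature and humidity loggers in the tubs.

The evidence is from one colony, and I do not know whether shade acts like full darkness. I can check by splitting a cohort and culture between dark, shaded and lit cups in one incubator over several feeds.

I will base the ranking on new feeds, reporting 100 × (1 − treated/control) for prevalence and intensity.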